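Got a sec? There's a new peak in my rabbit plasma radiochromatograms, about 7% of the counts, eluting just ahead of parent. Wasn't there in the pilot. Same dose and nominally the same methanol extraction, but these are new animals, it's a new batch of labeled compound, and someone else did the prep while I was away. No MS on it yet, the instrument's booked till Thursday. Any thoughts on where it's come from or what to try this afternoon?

My first bet is an impurity in the new labeled batch, followed by a prep artifact, with a real metabolite third. This afternoon I'd do the following:

1. Inject the new stock and leftover dose formulation, plus the old batch if you have it. A matching peak points to the material, which may need repurifying. Even 1% matters, since a slowly cleared impurity can become enriched in plasma.
2. Spike the new batch into blank rabbit plasma and extract it alongside a fresh aliquot of study plasma, using your pilot procedure. If the peak disappears from the study sample, it was the prep. If it appears in the spike but not the stock, it forms in plasma or during extraction.
3. Repeat with cold acetonitrile, since methanol can produce methyl esters from acids or acyl glucuronides. Ask your colleague about drying temperature, delays, acid and reconstitution solvent.
4. Dilute the suspect extract with aqueous mobile phase and reinject it. Overly strong injection solvent can split parent and mimic an earlier peak.

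If the stock and spike are clean and the peak survives re-extraction, a metabolite becomes likely, especially if its share varies with time and animal. Collect the peak and freeze it with some untouched plasma at −80 °C for Thursday's MS.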